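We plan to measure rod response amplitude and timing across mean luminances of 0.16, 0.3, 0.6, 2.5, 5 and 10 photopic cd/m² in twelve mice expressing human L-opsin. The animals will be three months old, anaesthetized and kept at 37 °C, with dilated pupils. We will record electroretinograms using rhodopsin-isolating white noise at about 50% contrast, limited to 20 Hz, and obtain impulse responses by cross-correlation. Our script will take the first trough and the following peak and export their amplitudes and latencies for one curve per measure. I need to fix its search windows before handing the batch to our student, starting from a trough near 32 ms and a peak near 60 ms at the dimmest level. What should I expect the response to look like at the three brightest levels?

We would naturally expect the same trough and peak to arrive earlier as the retina adapts, and eventually to shrink. But our range spans 10/0.16, or about sixtyfold, and with dilated pupils the top three levels should substantially desensitize rods. Photopic units don't tell us exactly how much without the spectra, and rods can keep responding in bright backgrounds, so we shouldn't assume a flat trace.

What else could give us a smaller, earlier response? Cooling and pupil changes are controlled, and age is uniform. The 20 Hz limit broadens features and can add side lobes, but it applies at every level.

Imperfect isolation is harder to dismiss. Human L-opsin makes rods and cones easier to separate spectrally, yet a small residual cone contrast could dominate once rod signals weaken, and it could have either sign. Rod signals also travel through pathways with different delays, whose changing balance could cancel or reshape the waveform. We could therefore get an extra lobe or even a positive deflection first.

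Our script would hide all of this. It could select noise, or a later trough and its rebound, and export a plausible curve joining different components. Narrow windows could miss a real response, while wider ones wouldn't establish which component we had found.

So at 2.5, 5 and 10 cd/m² we should expect small responses that may not retain the dim trough-then-peak shape. We can be fairly confident of reduced gain, less so of earlier timing, and not confident of polarity.

Before fixing windows, let's record all six levels in the first two mice and inspect the full signed traces, comparing independent repeats. We can then anchor windows at 32 and 60 ms and extend them only through levels where those components remain reproducibly identifiable, having the script flag the rest and export their waveforms instead.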